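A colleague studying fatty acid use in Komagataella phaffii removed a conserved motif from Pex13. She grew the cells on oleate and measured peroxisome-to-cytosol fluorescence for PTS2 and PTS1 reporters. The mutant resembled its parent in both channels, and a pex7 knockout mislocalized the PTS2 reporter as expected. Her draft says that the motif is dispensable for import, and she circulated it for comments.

Images like these arise whenever enough Pex7 is available to deliver the cargo. That can happen because each carrier molecule is reused efficiently, or because reserves and fresh synthesis replace molecules that get stuck. A knockout cannot separate these possibilities. Her conclusion therefore needs a test in which Pex7 is scarce but the parent still imports normally.

She should first build parent and mutant with both native and reduced Pex7 expression, keeping the knockout and both reporters. A tetracycline-responsive riboswitch just upstream of the start codon is one way to reduce translation. The budding yeast starting conditions are 250 µM tetracycline for 16 hours at 30 °C in rich medium with 2% glycerol and 0.1% oleate, with controls treated identically. Support for this approach is mostly qualitative and concerns one motif, so she must calibrate repression and induction in her species.

Next she should immunoblot Pex7, using a small tag shown to preserve function. She should aim for about a tenth of the native amount, matched between strains, and weaken repression if the parent loses import.

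The decisive comparison is mutant against parent at each Pex7 level. A PTS2 ratio that falls behind only after depletion, with PTS1 unaffected, shows that the motif is required when carrier is limiting. Loss of both reporters suggests a general defect.

Because weaker entry could also produce that gap, she should locate Pex7 at native expression. She can clear lysates at 2,000g, pellet organelles at 20,000g, and compare pellet with total Pex7, immunoprecipitating first if bands are faint. Enrichment in the mutant suggests failed return. It should disappear without Pex20, this yeast's PTS2 coreceptor, and largely persist without Pex5. Placing Pex7 inside the organelle would also require protease protection.

Meanwhile, her draft should say that no defect was detected at native Pex7 levels and that a role remains open.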